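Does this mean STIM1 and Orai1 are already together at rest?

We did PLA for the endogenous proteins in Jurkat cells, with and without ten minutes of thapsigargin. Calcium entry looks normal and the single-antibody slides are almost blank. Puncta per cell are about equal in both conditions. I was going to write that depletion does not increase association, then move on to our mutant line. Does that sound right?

Best answer: You can't conclude that from counts alone. Depletion clusters these proteins, which can enlarge puncta without adding any. Reanalyse both conditions at the same threshold, without splitting or excluding big puncta. For every cell, record number, integrated intensity and mean punctum area, which is total positive area over number.

Experience is mixed, with some groups seeing more puncta, and the difference is unexplained. See which measure best separates your own depleted and resting cells across repeats, and lock that in as the primary readout before you analyse the mutant.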